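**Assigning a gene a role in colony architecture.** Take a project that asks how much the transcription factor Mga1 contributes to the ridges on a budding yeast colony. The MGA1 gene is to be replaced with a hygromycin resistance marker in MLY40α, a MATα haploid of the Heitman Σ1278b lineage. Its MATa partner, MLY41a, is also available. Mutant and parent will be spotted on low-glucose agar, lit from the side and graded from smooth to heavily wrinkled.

Change the parent before starting. MLY40α has a premature stop, 1216G>T, in the kinase gene RIM15, so any knockout made in it is effectively a double mutant. In haploids of this lineage, deleting MGA1 alone removes little or no wrinkling, and losing RIM15 alone changes little, but losing both leaves colonies clearly smoother. MLY40α shows this enhancement, probably because of its stop. The parental control gives no warning, since it looks nearly normal, and MGA1 receives credit for the combined defect.

Proceed as follows.

1. Sequence RIM15 in your MLY41a stock and confirm a G at position 1216.
2. Delete MGA1 directly in that stock.
3. Grow the knockout beside MLY41a on yeast extract and peptone agar with 0.5% glucose, and grade both on day six.

Keep ploidy and mating type the same throughout. In this lineage, MATα colonies wrinkle less than MATa colonies regardless of RIM15, so the two parents cannot stand in for each other. Report the difference from MLY41a, however slight, as the effect of MGA1 in this background.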